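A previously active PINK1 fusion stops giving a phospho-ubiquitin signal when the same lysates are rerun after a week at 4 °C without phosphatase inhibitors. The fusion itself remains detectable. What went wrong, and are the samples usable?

Most likely, phosphatases in the lysate removed the Ser65 phosphate during storage. They remain active at 4 °C, and deubiquitinases may also have dismantled the conjugates. The fusion can survive both, so this is no evidence that the construct has stopped working.

The samples are no longer usable for measuring phosphorylation, and adding inhibitors now won't restore it. They will do for a rough expression check if the fusion band is intact. Any aliquot boiled in SDS buffer or frozen on the first day is worth running.

Otherwise, repeat the treatment and handle the lysates this way:

1. Lyse on ice with fresh protease inhibitors, a phosphatase inhibitor cocktail and 10 to 20 mM N-ethylmaleimide. For westerns alone, lysing directly in hot SDS buffer is simpler.
2. Denature the gel samples that day and freeze single-use aliquots at −80 °C.
3. Run an old sample beside the fresh one, with a depolarized wild-type control. Signal in only the fresh samples supports storage loss. If those are blank too, check the antibody, especially if you reused the diluted primary.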